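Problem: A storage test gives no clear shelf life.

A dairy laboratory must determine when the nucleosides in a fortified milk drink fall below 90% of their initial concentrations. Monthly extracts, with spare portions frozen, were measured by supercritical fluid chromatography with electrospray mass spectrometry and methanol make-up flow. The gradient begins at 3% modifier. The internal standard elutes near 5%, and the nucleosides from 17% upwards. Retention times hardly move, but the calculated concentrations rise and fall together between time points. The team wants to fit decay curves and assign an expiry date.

Likely cause: The standard elutes in CO2-rich mobile phase, where the electrospray can pulse. Neither make-up flow nor steady retention guarantees reliable areas there. Each low reading of the standard inflates all the concentrations together, and fitting those values gives a poorly determined date.

For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²). A standard scattering by around 15% would easily obscure a 10% loss.

Remedy: Raise the gradient start to about 13% and remeasure before fitting anything.

1. Scout to 50% modifier. If the column choice is open, try hybrid-silica diol at 40 °C with 20 mM ammonium formate in methanol, and confirm that every target is detected.
2. Establish the modifier percentage at which the first nucleoside elutes, allowing for the gradient delay.
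3. Begin a few points lower. If 17% is confirmed, use about 13%. Do not hold the start down merely to retain the standard.
4. Inject spiked drink extract about six times at 13% and six times at 3%. Compare the RSDs of the standard's raw area, the nucleoside areas and their ratios. Scatter limited to early peaks points to pulsing, particularly if their UV areas are steady.
5. Check that the early nucleosides remain resolved and that the standard clears the solvent front. If it does not, or if dividing by it worsens precision, substitute a standard that elutes among the nucleosides. Use an isotope-labelled form of anything naturally present in milk.
6. Recalibrate, rerun the frozen extracts and fit the decay curves. Base the date on the earliest point at which a nucleoside's lower confidence limit reaches 90%.

Limits: The benefit of a higher start rests on preliminary evidence, and some columns and interfaces are unaffected, so let step 4 decide. Analytes that need low modifier levels to separate still require a low start.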